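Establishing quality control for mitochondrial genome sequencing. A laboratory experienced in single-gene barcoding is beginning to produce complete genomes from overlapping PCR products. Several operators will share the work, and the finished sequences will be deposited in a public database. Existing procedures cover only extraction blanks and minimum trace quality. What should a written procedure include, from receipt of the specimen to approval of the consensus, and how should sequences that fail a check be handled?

The procedure should verify every amplicon's origin, because mix-ups and nuclear copies can give excellent traces. At receipt, assign an identifier and record provenance and voucher. Separate pre-PCR and post-PCR work, include PCR negatives, and log operators, lots and plate maps.

Require primer trimming, coverage on both strands, identical overlaps (ideally 100 bp or more) and circular closure. Check each amplicon by BLAST and against its batch, translate all protein genes, and confirm gene content. Define how mixed bases are called, and have a second person approve the consensus.

Quarantine and log failures. Resequence poor reads, repeat the batch if blanks amplify, use different primers for suspected nuclear copies, and re-extract when identity is doubtful. When one fragment conflicts, reamplify it and at least one majority fragment from the original extract, since occasionally the majority is from the wrong specimen. Replace a wrong fragment entirely, or resequence the genome if the majority changes. After two unsuccessful repeats, withhold the sequence or deposit verified regions as partial, never filling gaps from a reference.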